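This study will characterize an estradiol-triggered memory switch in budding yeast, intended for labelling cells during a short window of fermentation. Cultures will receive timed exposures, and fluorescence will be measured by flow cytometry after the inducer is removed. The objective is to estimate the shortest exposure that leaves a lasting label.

Minimum exposure will be estimated separately for each concentration. In the bacterial toggle pTAK117, an IPTG dose sufficient for continuous induction misses brief pulses and can put the estimate more than twofold too high. Five times that dose switches approximately one-third to one-half of cells in 30 minutes. That behaviour warrants a check in yeast, without predicting its outcome.

The first analysis will compare portions of one culture given standard or fivefold estradiol for 0.5, 1, 2 and 4 hours, followed by two washes and three hours of regrowth. Growth impairment will be recorded. Controls will comprise untreated cells, continuously treated cells and a pulsed strain without feedback.

The endpoint will be the proportion of at least 500 cells exceeding a gate set on untreated cells, so that dim responders are retained.

Earlier switching at the raised concentration will trigger a full concentration-by-duration grid, including the levels intended for fermentation. Otherwise, one further increase will be examined before the standard is retained. We will accept a minimum for reporting only with its concentration, proportion switched and interval since washout.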